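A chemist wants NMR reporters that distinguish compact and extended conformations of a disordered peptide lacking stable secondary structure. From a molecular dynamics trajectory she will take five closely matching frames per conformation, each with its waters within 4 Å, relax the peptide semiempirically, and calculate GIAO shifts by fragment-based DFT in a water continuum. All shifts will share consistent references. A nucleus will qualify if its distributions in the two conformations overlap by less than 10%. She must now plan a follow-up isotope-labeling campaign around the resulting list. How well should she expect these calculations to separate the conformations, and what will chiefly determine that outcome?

Chemical shifts distinguish conformations well in folded proteins because persistent torsions, hydrogen bonds and ring contacts give each nucleus a distinct environment. This peptide has no stable secondary structure, so most nuclei probably remain exposed to water in both states, and the true differences should be modest.

Consistent referencing removes one source of offset, and systematic DFT and fragmentation errors should largely cancel between conformations of the same molecule. I am more concerned about what varies between frames. The peptide coordinates match closely, but each frame carries a different instantaneous water shell. Relaxing the peptide does not average those waters, and neither does the surrounding continuum. Making or breaking one water hydrogen bond can move an amide proton by around a ppm and a nitrogen by several, with carbonyl carbons also responding. That can equal or exceed the conformational difference.

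So the calculated widths will probably reflect mostly solvent arrangement. In the spectrometer those arrangements average out over picoseconds, meaning that broad calculated overlap could conceal a real difference in means. Conversely, five frames cannot define the tails needed for a 10% overlap criterion, and screening many nuclei will let some pass by luck. Frames close in time would make the separation look better still.

I expect poor separation for most nuclei, governed chiefly by local water configurations and how sparsely they are sampled, though laboratories report mixed results on this effect. I am fairly confident of this for amides, and less so for alpha and beta carbons, which feel water less and may separate where backbone torsions really differ. Before buying labels, she should average over many independent water shells per conformation and rank nuclei by the difference in means relative to its uncertainty, then confirm that ranking on fresh frames. The list from five frames is too fragile to support the campaign.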